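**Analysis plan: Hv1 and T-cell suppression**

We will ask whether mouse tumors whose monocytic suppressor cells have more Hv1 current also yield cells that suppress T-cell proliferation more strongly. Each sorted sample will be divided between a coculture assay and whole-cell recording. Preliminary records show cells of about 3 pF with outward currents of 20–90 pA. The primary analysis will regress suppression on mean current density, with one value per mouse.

We will impose no reversal or fixed amplitude criterion. Leak corrupts tiny tails, so either would exclude weak expressers, inflating means and distorting the regression. Each two-second ramp (−60 to +150 mV) will have its own linear fit from −60 to −30 mV subtracted. Density will be corrected current near +145 mV divided by capacitance. Reversible reduction in acidic baths, followed by roughly 75% block with 200 µM ClGBI, will establish identity. Stable cells indistinguishable from subtraction error will be reported as below detection. These rules are provisional and will be checked against pilot noise.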